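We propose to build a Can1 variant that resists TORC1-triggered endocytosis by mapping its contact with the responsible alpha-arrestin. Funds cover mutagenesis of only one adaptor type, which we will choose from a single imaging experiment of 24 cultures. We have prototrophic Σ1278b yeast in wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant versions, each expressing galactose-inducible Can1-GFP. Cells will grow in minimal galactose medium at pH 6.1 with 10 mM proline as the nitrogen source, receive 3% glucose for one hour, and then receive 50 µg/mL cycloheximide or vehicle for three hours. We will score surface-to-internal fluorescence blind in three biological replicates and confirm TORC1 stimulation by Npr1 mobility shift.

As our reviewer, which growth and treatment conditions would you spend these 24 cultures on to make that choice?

Loss of surface Can1-GFP will reveal whichever adaptor is available in the cells you grew, and that may depend on their nitrogen source. In Σ1278b on proline, TORC1 activity is low and Npr1 restrains both Art1 and the Bul proteins. Cycloheximide should relieve that restraint, but it also stops translation, so the cells must use the adaptors they already have. If Art1 is scarce or poorly activated after growth on proline, the result could point cleanly to Bul1/2 even though Art1 can remove Can1 on richer nitrogen. The Npr1 shift would not warn you, because it reports a step upstream of both.

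Other concerns are better covered. The triple mutant will expose redundancy or uptake requiring neither adaptor type. Prototrophy removes the need for amino acid supplements that could stimulate TORC1, and without added arginine, substrate-induced endocytosis should be negligible. Cycloheximide can deplete ubiquitin, but strong internalization in the wild type would show that enough remained.

The vehicle arm takes half your cultures and contributes least to the choice. Glucose has already shut off transcription of the reporter, so each culture can supply its own baseline. Dropping vehicle does sacrifice a direct measure of basal turnover over three hours. I consider that a smaller risk than committing all the mutagenesis to an adaptor that dominates in only one medium, although I cannot confidently predict that the dependence will switch.

Growth on ammonium would test this without introducing a Can1 substrate. It may also send more Can1 to the vacuole beforehand, where GFP outlasts the permease, so a low final ratio could reflect earlier turnover.

I would therefore spend the 24 cultures on four genotypes, grown on either proline or ammonium, in three biological replicates. Keep the pH, glucose step and Npr1 blot, and give every culture cycloheximide. Image each immediately before addition and at three hours, scoring surface loss from its own baseline alongside the ratio. Choose the adaptor type whose deletion protects Can1 in both media. If the media disagree, choose for the one in which the variant must work, and expect its resistance to be conditional.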